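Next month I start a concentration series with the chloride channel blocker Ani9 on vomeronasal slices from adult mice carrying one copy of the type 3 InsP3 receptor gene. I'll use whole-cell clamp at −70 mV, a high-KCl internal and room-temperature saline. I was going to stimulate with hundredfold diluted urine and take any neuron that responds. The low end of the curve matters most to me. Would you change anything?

Yes, change the stimulus. Urine gives around 3 pA, which puts weak block below a picoampere, whereas 10 nM E1050 (estradiol disulfate) gives responsive apical neurons several hundred. That difference could reflect how each stimulus drives a cell or which cells it recruits, with neither explanation ahead. First see whether you can find responders readily and whether five pulses, spaced by 4 min, remain large and consistent. If so, make E1050 your first attempt at the Ani9 series, expressing block as 1 − I(drug)/I(control) against each neuron's own baseline.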